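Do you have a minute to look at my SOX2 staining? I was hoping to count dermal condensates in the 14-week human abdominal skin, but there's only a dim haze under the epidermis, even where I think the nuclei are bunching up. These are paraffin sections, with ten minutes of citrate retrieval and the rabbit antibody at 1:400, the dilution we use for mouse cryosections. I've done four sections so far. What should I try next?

Your condensates may be too young for SOX2, but check the stain too, changing the retrieval first, then the antibody concentration. Ten minutes of citrate can be too mild for formalin-fixed tissue, and a cryosection dilution is often too weak for paraffin. Try Tris-EDTA at pH 9 for 20 minutes at 95 to 100°C, followed by 20 minutes cooling in the buffer. Use charged slides baked for an hour at 60°C, because high pH tends to lift skin.

On neighbouring sections, compare 1:100 and 1:400 overnight at 4°C, plus a no-primary control. Check that the antibody is validated for human paraffin sections, and include a similarly fixed human positive control, such as oesophagus, tonsil epithelium or fetal brain. If you're using fluorescence, choose a far-red secondary, since your haze could well be autofluorescence. Only count nuclear signal. Merkel cells in the basal epidermis, confirmed with K20, are a handy internal positive, but trunk skin may have no SOX2-positive ones yet at 14 weeks.

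Abdominal follicles develop later than those on the head, so at 14 weeks they may be sparse and very young. SOX2 comes on later in human condensates than in mouse, so the earliest will be negative even with a good stain. Your four sections may also have missed the condensates. Stain every fifth to tenth section with H&E, look for a thickened placode above the bunched nuclei, and use the adjacent sections for your test.

If the positive control is blank, the stain is still at fault, so try polymer HRP detection or another antibody. If it's bright but convincing condensates are negative, stop optimising and suspect stage, which you can check with scalp or older skin. If another nuclear stain such as LEF1 also fails in your skin, suspect this block's fixation and try another. Haze that persists without primary is background from the tissue or detection reagents.

For the count itself, I'd identify condensates as nuclear clusters beneath LEF1-positive or P-cadherin-bright placodes, then score SOX2 separately so that you don't miss the youngest. Report them per millimetre of epidermis, with sections about 100 µm apart to limit double counting.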